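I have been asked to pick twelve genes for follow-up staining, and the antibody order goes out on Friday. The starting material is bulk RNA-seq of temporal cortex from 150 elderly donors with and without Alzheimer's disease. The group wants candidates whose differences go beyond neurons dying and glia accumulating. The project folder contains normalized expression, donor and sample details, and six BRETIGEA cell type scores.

My shortlist depends on the model, so I must first decide which scores belong in it. Having six columns does not mean six abundances were measured. The oligodendrocyte progenitor (OPC) markers barely agree in this tissue, correlating around 0.1 where other types reach 0.4–0.8, and their score shifts with the genes chosen. I will plan on five types.

To confirm that, I will take the median pairwise Pearson correlation within each type's top 100 markers. Then I will rescore 100 times using random sets of 50 from the top 500, or 25 from 250 for OPCs, and correlate the runs. A type with weak correlations and inconsistent scores stays out.

Assuming that means OPCs, I will model expression, without prior covariate correction, on diagnosis, batch, RNA integrity, age, sex and the neuron, astrocyte, microglia, oligodendrocyte and endothelial scores. The diagnosis results will rank my candidates.

I do not know how much an OPC term would reorder them, but one extra fit will show me. The staining should include cell type labels, because this ranking cannot say which cells changed.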